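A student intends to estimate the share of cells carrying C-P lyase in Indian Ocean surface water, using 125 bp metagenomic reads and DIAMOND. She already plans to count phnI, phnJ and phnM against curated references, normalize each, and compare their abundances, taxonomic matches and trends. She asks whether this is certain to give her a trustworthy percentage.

**1. Is a single percentage guaranteed?**

No. Although these genes travel together in genomes, surface ocean reads often yield around ten times more phnJ than phnI. Her comparison exposes such conflict but cannot identify the correct gene.

**2. Would cleaning up the search settle it?**

Removing demonstrably false hits or adding missing references is the first thing to try, but its power to close the gap is unproven.

**3. What should she do?**

She should keep her plan, stating prevalence where all three agree and publishing the separate estimates as unresolved elsewhere.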